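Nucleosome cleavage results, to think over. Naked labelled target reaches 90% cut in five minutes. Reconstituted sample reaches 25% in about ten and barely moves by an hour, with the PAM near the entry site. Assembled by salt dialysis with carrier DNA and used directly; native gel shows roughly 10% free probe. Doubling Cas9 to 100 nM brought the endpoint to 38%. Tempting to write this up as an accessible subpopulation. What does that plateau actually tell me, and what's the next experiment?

The plateau doesn't yet show an accessible subpopulation. A fixed accessible fraction should give the same endpoint once Cas9 is saturating, and mine moved. Free probe explains about 9 percentage points, leaving 16 at 50 nM and 29 at 100 nM. That near doubling suggests I'm running out of usable enzyme.

My leading suspect is the carrier, which went straight into the reaction and can tie up Cas9, especially if it's sheared genomic DNA such as salmon sperm. At several hundred µg/ml, that can give a quick rise to a low plateau even on naked target, whereas the same mass of plasmid mainly slows cutting. My carrier may be more dilute and partly wrapped in histones, so its effect needs testing. RNP dying during the incubation comes next, perhaps while it waits for transient unwrapping at the entry site. Differently positioned nucleosomes or hexasomes could also contribute, but wouldn't alone explain the dose dependence.

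I'll do the following, starting with the first two on the same day:

1. I'll cut naked target in matched final buffer at 50 and 100 nM RNP, with zero, a tenth and all of the usual carrier dose. It must be the same carrier stock, since equal masses of different DNAs don't inhibit equally. I'll sample from 15 seconds to 60 minutes and fit amplitude as well as rate, without normalising to the endpoint. A similar plateau would mean I don't need nucleosomes to explain it.
2. I'll split a stalled nucleosome reaction at 30 minutes and add buffer, fresh RNP, or naked target of a different length. If the new target survives and fresh RNP restarts cleavage, available enzyme is limiting. If the new target cuts quickly, the remaining nucleosomes really are protected. RNP preincubated alone for 30 minutes will reveal simple inactivation.
3. If carrier is responsible, I'll purify the nucleosomes on a sucrose gradient, or reconstitute without it, then titrate RNP from 25 to 400 nM. If the RNP is decaying, I'll use a fresh aliquot, 0.1 mg/ml BSA and low-bind tubes.

I also need a native gel after a mock hour in cleavage buffer, since dilute nucleosomes can fall apart and 10% free probe may be an underestimate.

With clean material, continued cutting that speeds up with RNP would favour transient unwrapping. An endpoint above the free fraction that holds despite more enzyme would justify the subpopulation claim, and I'd then map positioning by exonuclease III or hydroxyl radical footprinting.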